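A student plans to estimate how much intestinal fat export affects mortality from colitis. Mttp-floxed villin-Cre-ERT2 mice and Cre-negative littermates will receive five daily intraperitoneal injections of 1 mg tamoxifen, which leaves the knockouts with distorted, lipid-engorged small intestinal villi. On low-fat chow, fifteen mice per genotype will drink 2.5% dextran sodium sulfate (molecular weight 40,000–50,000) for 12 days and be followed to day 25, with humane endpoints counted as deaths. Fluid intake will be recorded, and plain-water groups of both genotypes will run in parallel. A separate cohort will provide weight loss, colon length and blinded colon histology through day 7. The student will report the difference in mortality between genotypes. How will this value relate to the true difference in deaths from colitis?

The main thing to consider is whether the knockouts could die of something other than colitis. Their small intestine is already abnormal and DSS passes through it, so injury there could be miscounted. To distort your comparison, though, it would have to be severe enough to kill several of the fifteen mice independently of their colonic disease. DSS of this size acts predominantly on the colon, especially distally, and its small intestinal effects are usually mild. Lipid engorgement reflects blocked chylomicron export and does not itself imply susceptibility to ulceration, so I think that outcome is unlikely.

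Malabsorption could also bring knockouts to a weight-loss endpoint sooner. Low-fat chow limits this, and the plain-water knockouts will show whether deletion alone causes wasting or death. If poorer reserves make an episode of colitis more lethal, that belongs to the effect you are estimating. Unequal DSS consumption could mislead, but your intake records will expose a substantial difference, particularly in the early days before illness changes drinking.

I would expect the reported difference to be a fair estimate of the true difference in colitis deaths, including humane endpoints, under this regimen, with no substantial inflation from small intestinal injury. The day 7 histology and colon lengths will help show whether any excess mortality follows worse colonic damage. Inspecting the small bowel at necropsy is an easy confirmation, but the design can stand.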